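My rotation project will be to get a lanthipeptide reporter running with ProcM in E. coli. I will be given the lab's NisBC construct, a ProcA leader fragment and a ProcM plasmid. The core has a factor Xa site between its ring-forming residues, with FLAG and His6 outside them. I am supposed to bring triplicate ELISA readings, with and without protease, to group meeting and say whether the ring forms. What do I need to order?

The parts on offer cover the leader and the enzyme, but the tags are also part of what ProcM has to process. That matters here. This FLAG/His6 core is mostly protected after NisBC modification and yields nothing resistant with ProcM, matching leader or not. If I simply assembled what I was given, I would arrive at group meeting with a negative result and blame the wrong component.

So I need primers that put HA in place of FLAG, plus an anti-HA antibody. His6 and the ring can stay. That change gives detectable resistance, and I should not be disappointed if conversion is only partial. Perhaps ProcM dislikes FLAG's dense charge, but I do not need to settle that to proceed.

I will capture by His6, detect HA, confirm a solid undigested signal, and report 100 times digested over mock-digested signal. A culture lacking ProcM and an alanine substitution at one ring residue will show the level expected without a bridge. The HA primers and antibody go on today's order.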